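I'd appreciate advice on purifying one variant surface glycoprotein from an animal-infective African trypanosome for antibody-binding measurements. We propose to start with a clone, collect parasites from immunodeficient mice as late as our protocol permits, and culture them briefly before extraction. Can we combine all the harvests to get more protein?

The customary approach is to trust the clone and pool everything, but trypanosomes change coats without antibody. Your late harvests may therefore contain substantial amounts of other glycoproteins.

First, sequence the expressed coat transcripts by RT-PCR from the inoculum and from early and late blood, both fresh and cultured. Run a defined two-variant mixture to gauge sensitivity. Where only late material is mixed, try earlier collection and check its yield and purity. Combine only those harvests that individually meet your binding assay's purity requirement.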